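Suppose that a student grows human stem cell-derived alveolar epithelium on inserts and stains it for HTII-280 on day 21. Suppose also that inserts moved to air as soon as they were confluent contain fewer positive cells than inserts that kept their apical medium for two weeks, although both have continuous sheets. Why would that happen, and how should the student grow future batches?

Question 1. How can equally complete sheets differ in type II cell number?

Coverage can finish before the type II population forms. In fetal human alveolar cultures, HTII-280+ cells accumulate after confluence and become more numerous submerged than in air, peaking around day 14. This is established for one commercial source, at about 20 weeks of gestation, in one supplemented medium. Stem cell-derived cultures need their own test.

Question 2. What causes the advantage?

The cause is unsettled. Submersion may promote type II division, possibly supported by the type I-like sheet beneath. An untested alternative is that apical supplements switch on HTII-280 in existing immature cells. Cell counts cannot distinguish these explanations.

Question 3. What should the student do?

Using one lot, lift at least three inserts at confluence and three on day 14. Count positive cells per area and per total nuclei on day 21. If both groups have almost none, examine cells, medium and staining. Lift at confluence if that gives as many or more, with enough type II cells and an adequate barrier. If late lifting clearly wins, adopt 14 submerged days followed by 7–14 days in air.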